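An electrophysiologist would naturally assume that a glowing cell surface means a tagged ion pump is ready to work. Yet a tag joined directly to the pump can suppress its current, and even a small one may do so. A negative means little until other constructs have been tried.

A microscopist may likewise take bright spots in a worm neuron for a protein's natural location. The tag mNeonGreen produces such spots alone, probably by aggregation, so another fluorophore is needed to check them. Both labels can alter the behaviour under study while remaining easy to detect.

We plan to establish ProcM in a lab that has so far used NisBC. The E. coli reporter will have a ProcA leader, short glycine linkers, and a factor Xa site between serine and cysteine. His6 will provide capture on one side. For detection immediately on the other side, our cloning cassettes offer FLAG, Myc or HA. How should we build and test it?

The epitope will sit beside the residues being modified, so easy detection is not enough. As with the pump, interference would give a false negative, and we might abandon an active enzyme. As with the spots, changing the label is the informative test.

Treat tags as substrate, and choose them anew for each synthetase. FLAG suits NisBC but can prevent cyclization by ProcM, despite a correct leader and its promiscuity. HA can rescue it, probably because it carries less charge, though the evidence is narrow.

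1. Inspect everything after the leader for dense charge near the ring.
2. Build with His6 and HA. Test any FLAG version alongside it.
3. Capture by His6, detect the epitope, and calculate 100 times digested signal over mock-digested signal.
4. Measure background without ProcM and with each ring-forming residue changed to alanine.
5. If resistance remains at background, exchange charged tags before redesigning the ring or dropping the enzyme.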